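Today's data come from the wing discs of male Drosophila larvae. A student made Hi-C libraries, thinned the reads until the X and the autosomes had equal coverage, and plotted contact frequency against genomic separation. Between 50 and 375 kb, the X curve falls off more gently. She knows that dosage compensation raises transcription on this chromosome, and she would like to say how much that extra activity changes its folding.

Before crediting transcription, remember that this X also lacks a paired homolog, which equal coverage cannot fix. You might expect losing inter-homolog reads to steepen the curve. But the lone fibre refolds, probably becoming more flexible, and simulations predict shallower decay with chromatin states unchanged. So simulate the chromosome with homologs tethered, rerun it with them apart and untethered, and compare that slope change with hers. Merely deleting inter-homolog contacts misses the refolding. This rests on one model, so check whether her inactive chromatin shifts too, as lost pairing predicts.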